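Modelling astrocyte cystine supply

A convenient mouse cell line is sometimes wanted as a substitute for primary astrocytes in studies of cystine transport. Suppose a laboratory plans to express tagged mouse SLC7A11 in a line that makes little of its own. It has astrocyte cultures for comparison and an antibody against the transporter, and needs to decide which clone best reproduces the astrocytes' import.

Most people would first match Western bands. In human cancer cells, however, a low-expressing line given C-terminally tagged SLC7A11 can need more protein than a naturally moderate line for similar uptake, although abundance broadly tracks uptake among unmodified lines. Whether this carries over to mouse cells is uncertain, so compare transport directly.

Retain several clones, including some with bands stronger than the astrocytes'. Measure erastin-sensitive [14C]cystine uptake per microgram of protein in unstressed clones, parental cells and astrocytes together. Adopt whichever clone imports cystine at the astrocytes' rate, regardless of band strength.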